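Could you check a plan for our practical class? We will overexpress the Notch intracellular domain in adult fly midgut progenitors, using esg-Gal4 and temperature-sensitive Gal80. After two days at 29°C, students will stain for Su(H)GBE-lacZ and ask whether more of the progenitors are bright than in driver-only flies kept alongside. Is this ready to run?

You are relying on a customary test across cells of differing responsiveness, which can leave the weaker ones uncounted. In proteasome assays, for instance, an inhibitor dose set on the most sensitive form only partly blocks another, so the targeted subunit's contribution reads low. The gut's counterpart is baseline Notch activity in stem cells, which escapes Su(H)GBE-lacZ although E(spl)mβ-lacZ picks it up.

For that to hurt you, the activity you want to see would have to be faint. The intracellular domain signals without ligand, and overexpressing it drives the pathway hard. Strong ectopic activation is well within your reporter's range, and your question concerns bright cells only. Run the class as planned, image both genotypes at the same settings, and have the students compare the fractions of bright progenitors.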